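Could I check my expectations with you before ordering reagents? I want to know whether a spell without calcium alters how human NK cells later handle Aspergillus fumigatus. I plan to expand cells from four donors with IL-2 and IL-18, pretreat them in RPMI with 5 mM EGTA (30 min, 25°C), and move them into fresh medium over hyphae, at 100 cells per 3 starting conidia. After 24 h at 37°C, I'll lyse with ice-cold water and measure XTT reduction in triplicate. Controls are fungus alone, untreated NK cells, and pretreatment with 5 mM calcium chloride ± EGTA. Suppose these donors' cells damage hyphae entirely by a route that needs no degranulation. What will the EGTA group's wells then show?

RPMI contains roughly 0.4 mM calcium, so 5 mM EGTA will bind nearly all of it during pretreatment. Could that kill enough NK cells to look like lost antifungal activity? It would have to do lasting harm in just 30 minutes at 25°C. EGTA stays outside the cells, and lymphocytes routinely tolerate that long in millimolar EDTA during isolation and sorting. With a pH-adjusted stock, I wouldn't expect enough death to shift your readout.

Once the cells move into fresh medium, calcium is available again, and any depleted stores should refill within minutes. They then have 24 hours with the hyphae, so a route that needs no degranulation should work normally. Degranulation would recover too, which means this tests your question about lasting effects of calcium withdrawal, without identifying the route of damage.

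At the end, the water lyses the NK cells, leaving XTT reduction to report fungal metabolism. More hyphal damage therefore means less orange formazan. The calcium chloride pretreatments, with or without EGTA, are also temporary and should leave activity much the same. Donors may differ in potency, so compare conditions within each donor.

The EGTA wells should show about the same XTT signal as the wells with untreated NK cells, with both lower than fungus alone.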